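A microscopist naturally assumes that reporter spots gained after blocking lysosomes represent autophagy, the cell's recycling process. With long exposures, however, counts can shift even in mutants unable to perform it, possibly because the drug disturbs other processes.

Similarly, the antibacterial activity that honey loses to catalase is credited to peroxide, which that enzyme destroys. Catalase also weakens inhibition by another ingredient, methylglyoxal, by an uncertain route. Both subtractions can collect effects that belong elsewhere.

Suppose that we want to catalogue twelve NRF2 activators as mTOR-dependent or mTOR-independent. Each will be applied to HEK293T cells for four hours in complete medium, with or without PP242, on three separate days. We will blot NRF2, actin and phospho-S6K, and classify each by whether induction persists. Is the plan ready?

Our labels would come from the same kind of subtraction, with PP242 as the blocker and lost NRF2 as the presumed mTOR share. A second action against NRF2 would put activators wrongly in the dependent column, even with phospho-S6K gone. We have no known second ingredient to test, as honey researchers do, so we must vary the blocker.

PP242 can suppress NRF2 induction in HEK293T cells where Torin1, rapamycin and starvation fail to, probably by acting off-target. Fast NRF2 turnover does not make mTORC1 necessary. Experience differs between labs, so check before cataloguing.

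1. Add 250 nM Torin1, 20–100 nM rapamycin and starvation arms, each with and without activator.
2. Adjust PP242 and Torin1 until they suppress phospho-S6K and phospho-4E-BP1 equally.
3. Compare each arm's normalized induction directly with vehicle's.
4. Enter a block by PP242 alone as "probably off-target". Enter a block shared with Torin1 as "mTOR plausible", pending genetic confirmation.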